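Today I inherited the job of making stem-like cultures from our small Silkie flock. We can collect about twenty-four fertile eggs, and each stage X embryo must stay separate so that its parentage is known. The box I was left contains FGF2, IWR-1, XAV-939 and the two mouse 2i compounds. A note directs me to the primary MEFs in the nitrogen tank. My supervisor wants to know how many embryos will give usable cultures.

The note about primary MEFs is what stops me. Those mouse embryonic fibroblasts are routine for mammalian work, but chicken blastoderm in FGF2 and WNT inhibitors generally differentiates on them. I could expect to lose around nine embryos in ten, even using both inhibitors, and might wrongly blame the Silkies. STO feeders should let me keep the large majority. The reason is unknown, but ordering STO is today's task.

When they arrive, I'll bulk them up in DMEM containing 10% fetal bovine serum, expose them to 10 µg/mL mitomycin C for two hours, wash, and store enough vials for the entire job. I can't assume this works equally in every breed or laboratory, so a few expendable eggs will go toward checking the batch and choosing inhibitor concentrations.

On the eve of dissection, I'll thaw feeders into 24-well plates treated with 0.1% gelatin. Each area pellucida gets gentle pipetting and a labeled well, with IWR-1 and XAV-939 together. FGF2 stays at 4 ng/mL, because going up to 10 or 20 would cost me passaging ability. PD0325901 and CHIR-99021 stay in the box, as either one suppresses colony formation.

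I'll replace the medium each morning. Two or three days in, the colonies get five to seven minutes of Accutase and move to 12-well plates of fresh STO.

For my supervisor's number, I'll divide embryos producing stem-like colonies by all embryos seeded. I'm looking for flat colonies whose cells have big nuclei and obvious nucleoli. I'll back that up with SSEA-1 staining, embryoid bodies tested for three germ layers, and POUV, SOX2 and NANOG measured against fresh blastoderm, expecting weaker expression in culture.

I should also explain what "usable" means. We'll have several passages at best, with no demonstrated germline contribution. I'll freeze cells promptly and thaw one vial to see whether they recover.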